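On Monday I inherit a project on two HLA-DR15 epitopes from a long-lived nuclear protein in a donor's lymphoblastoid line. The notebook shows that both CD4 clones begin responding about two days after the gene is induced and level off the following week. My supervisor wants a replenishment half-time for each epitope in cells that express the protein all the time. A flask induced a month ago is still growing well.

Class II epitopes on these cells can be made undetectable by cold acid without ending the cells' ability to present. That lets me time replacement directly in the month-old flask. The notebook curves include days spent building up protein, so I will not take half-times from them.

A quick class I wash may be insufficient. After a PBS rinse, my cells will spend a full 20 minutes on ice in pH 3.1 buffer containing 0.131 M citric acid and 0.066 M Na2HPO4. Then I will neutralise with plenty of medium, wash and resume induced culture.

I will harvest treated and untreated cells at 0, 4, 8, 24, 48 and 72 hours, fixing each harvest (1% paraformaldehyde, 10 minutes), quenching (0.2 M glycine, 10 minutes) and washing. After subtracting antigen-negative background from both, I will divide treated by untreated interferon-gamma and report when recognition reaches one half.

So few epitopes have been validated that each of mine needs a near-zero start, a nonsaturating assay, a viability check and a successful peptide pulse.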